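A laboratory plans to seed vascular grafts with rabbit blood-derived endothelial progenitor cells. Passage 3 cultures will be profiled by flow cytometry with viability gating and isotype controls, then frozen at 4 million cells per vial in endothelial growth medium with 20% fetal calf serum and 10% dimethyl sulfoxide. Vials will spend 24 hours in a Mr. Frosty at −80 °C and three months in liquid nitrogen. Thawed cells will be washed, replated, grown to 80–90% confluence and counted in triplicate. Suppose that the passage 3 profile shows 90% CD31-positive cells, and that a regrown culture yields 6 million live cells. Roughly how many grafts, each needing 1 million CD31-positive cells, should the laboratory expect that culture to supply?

I start with 6 million live cells multiplied by 0.90, which gives 5.4 million CD31-positive cells. The percentage was measured before freezing and the count afterwards, so I need to ask whether that percentage carries over.

Could dimethyl sulfoxide and thawing lastingly change the cells? They will kill some and stress others, but 10% dimethyl sulfoxide with serum, slow cooling and liquid nitrogen storage is well suited to endothelial cells. The cells are then washed and regrown, giving the survivors time to recover, and CD31 is a fairly stable lineage marker. Cells lost at thawing are already excluded from the final live count, so I should not discount for them again.

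I also wonder whether the CD31-negative minority could outgrow the rest. To fall below five grafts, the positive fraction would have to drop from 90% to under about 83%, which means the negative cells gaining roughly 1.8-fold relative to the positive ones. That could happen over extended passaging with a vigorous stromal contaminant, but one regrowth to subconfluence in endothelial medium offers limited opportunity, and nothing here points to such a contaminant.

I would therefore expect about 5.4 million CD31-positive cells, enough for five grafts, with roughly 0.4 million to spare for handling losses.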